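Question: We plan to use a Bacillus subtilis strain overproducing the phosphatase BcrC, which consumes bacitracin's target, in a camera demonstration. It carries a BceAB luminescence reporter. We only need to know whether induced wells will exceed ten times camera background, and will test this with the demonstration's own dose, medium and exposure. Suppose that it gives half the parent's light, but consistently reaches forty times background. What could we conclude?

Best answer: A weaker response after boosting an enzyme often invites a mechanistic story, although the intervention may have changed several things. Extra BcrC can indeed halve reporter output nonspecifically in healthy cells, for reasons unknown. Not every lab sees the same thing, so someone claiming target dependence would have to check for a shift in half-maximal dose that is absent with drugs binding other targets.

Your question, though, is only about brightness. Any general dimming is already included in the light you measure, and forty exceeds ten whatever caused the drop. You could conclude that the strain is bright enough under those conditions. Make the comparison with background as planned, and if it comes out that way, use the strain with the same dose and exposure.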